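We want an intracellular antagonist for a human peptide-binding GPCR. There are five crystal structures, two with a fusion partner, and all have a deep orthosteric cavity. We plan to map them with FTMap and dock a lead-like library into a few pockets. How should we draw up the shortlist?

You will be rejecting candidates before testing them, and a rule modelled on textbook positives tends to lose the unconventional ones. Malaria researchers meet this when they insist that an adhesion protein be exclusive to adhesive parasites, and so exclude the real one because other parasites weakly transcribe it.

Your tempting rule is the 16-cluster druggability threshold, which could eliminate the very pocket you want. It does not transfer from soluble proteins to GPCR allosteric sites, where potent ligands bind at 7 to 13 clusters. Your orthosteric cavity will probably take a share of the probes.

Isolate the seven-helix domain, rebuild missing side chains, and run FTMap and FTSite on all five structures. Keep any intracellular pocket that either program puts in its top three, even once. Before dropping another, add up hot spots within about 5 Å of each other in that cavity, and keep it if the total reaches the top three. Dock into these candidates, using counts only to set priorities.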